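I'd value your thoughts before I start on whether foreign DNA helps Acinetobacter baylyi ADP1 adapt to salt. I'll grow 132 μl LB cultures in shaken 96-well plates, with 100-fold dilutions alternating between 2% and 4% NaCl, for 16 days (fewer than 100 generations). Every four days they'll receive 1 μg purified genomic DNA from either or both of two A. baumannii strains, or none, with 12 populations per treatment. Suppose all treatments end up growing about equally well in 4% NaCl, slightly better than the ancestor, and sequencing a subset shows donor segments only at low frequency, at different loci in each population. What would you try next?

A. baumannii is divergent enough that ADP1 will recombine its DNA inefficiently, so my first thought is whether anything got in. Your donor segments suggest it did, provided reads show them joined to recipient sequence. A strongly beneficial segment should have risen in frequency, probably at the same locus in several populations. Scattered, rare segments and equal growth instead suggest no detectable benefit, with the modest gain coming from ordinary mutation. Fewer than 100 generations is short for weak advantages, though. I'd freeze everything and continue for several hundred generations, adding DNA at each transfer during growth in lower salt, then look for recurring segments and test those in the ancestor.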